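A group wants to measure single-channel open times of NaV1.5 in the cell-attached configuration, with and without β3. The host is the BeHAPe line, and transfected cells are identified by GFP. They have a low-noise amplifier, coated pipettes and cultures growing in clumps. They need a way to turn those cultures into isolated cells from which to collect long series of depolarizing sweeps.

Ordinarily one would triturate the cells in fresh medium, but both the shear and the medium make BeHAPe cells bleb. Resolving picoampere openings requires a gigaohm seal, which blebs can prevent. The preparation follows from avoiding each trigger.

First, fresh medium must be replaced. More than a week ahead, grow the cells to confluence in IMDM with 10% serum and culture them another week. Filter this conditioned medium at 0.22 µm and keep it at 4°C for washing, resuspension and plating.

Second, clumps must separate with little shear. The day before recording, 24 hours after transfection, lift with Versene, wash, resuspend and immediately pass through 10 µm nylon mesh. Its cell-sized pores replace nearly all pipetting. Plate sparsely and wait 12–16 hours.

Third, morphology lasts only about 30 minutes in bath solution. Therefore use several dishes, one at a time, and fit sealing and sweeps into that interval.

The support is qualitative, from one laboratory's whole-cell work, and the relief is partial. Check membrane smoothness and seal yield in a pilot.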